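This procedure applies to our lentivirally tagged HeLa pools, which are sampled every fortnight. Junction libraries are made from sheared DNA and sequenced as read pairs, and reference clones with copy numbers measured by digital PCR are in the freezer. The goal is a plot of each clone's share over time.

1. Align with BWA-MEM and omit the 95% identity cutoff, because one divergent flank can erase a whole clone.
2. Require high mapping quality, 60 aligned bases and three exact genomic bases at the junction, to exclude doubtful placements.
3. Report each site's fraction of distinct linker molecular identifiers, or check against reads, because even corrected shear-length counts understate dominant clones.
4. Confirm that each reference clone with k copies gives k major sites near 1/k before fixing any cutoff, because the supporting evidence covers only one cell line.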